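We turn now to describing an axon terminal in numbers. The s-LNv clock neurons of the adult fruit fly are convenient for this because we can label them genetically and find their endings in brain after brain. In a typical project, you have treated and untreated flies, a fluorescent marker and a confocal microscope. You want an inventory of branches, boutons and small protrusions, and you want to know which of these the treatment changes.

That inventory calls for two kinds of preparation. Gross branching survives fixation well. The numerous hairlike filopodia on living boutons do not, so a convincing stained arbor can lack an entire category of structure.

For protrusions, then, work with a brain you have only just dissected. Anchor it on poly-lysine in physiological saline, turn its posterior face to the objective, and rest any coverslip on spacers. Leave out fixative, detergent and mountant. Capture the marker's native signal quickly and gently, ideally inside a quarter of an hour, and write down the delay. Interleave the groups at the same circadian phase. Because a membrane-bound marker or a change of temperature may itself reshape terminals, keep marker, copy number and temperature constant. Score coded images, report filopodia per bouton and per terminal for each brain, and check that counts do not follow delay or brightness.

Might some fixative work? Possibly, since the evidence does not cover them all. Image the same terminals before and after treatment in every group, and divide fixed counts by live counts to find out.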